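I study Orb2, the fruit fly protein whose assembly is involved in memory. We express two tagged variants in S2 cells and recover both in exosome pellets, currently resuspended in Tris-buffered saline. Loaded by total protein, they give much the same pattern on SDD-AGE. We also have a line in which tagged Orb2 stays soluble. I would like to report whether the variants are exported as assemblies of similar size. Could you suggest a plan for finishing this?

Your gels leave that question open. SDS dismantles sensitive assemblies, and agarose barely distinguishes small ones, so the variants could differ substantially in oligomers. Capture those with gentle cross-linking while the vesicles are still unlysed.

Start with new pellets in PBS, because Tris reacts with glutaraldehyde. Match them by Orb2 signal, since equal total protein can hide severalfold differences in cargo. Save untreated portions to check loading and a vesicle marker.

Take both exosomes and lysate from your soluble line through the whole procedure. The lysate should give monomer, but the exosomes may give a diffuse smear, perhaps through crowding. Without that lane, you could mistake packaged soluble Orb2 for aggregates.

For each reaction, combine 10 µL of vesicles with 5 µL of freshly diluted 0.015% glutaraldehyde, for a final 0.005%. Hold at 37°C for 15 minutes, then add 1 µL of 1 M Tris-HCl, pH 8. Only now should you denature in SDS sample buffer. Run a 4–12% Bis-Tris gel, wet-transfer all of it, including the top, to PVDF, and probe for your tag.

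These conditions have limited support and come from a different protein. Try concentrations on either side, and choose one that shows oligomers without creating multimers in the soluble lysate.

Add two further controls. Cross-link a presonicated vesicle sample, where surviving bands argue against an effect of confinement. Also cross-link 10 µg of total protein from each donor lysate, although similar lysates would not imply similar exosomes.

Estimate subunits as apparent band mass divided by apparent monomer mass. Then measure what share of each lane is monomer, discrete oligomer, and larger material, repeating with independent harvests. Report relative differences, because partial linking makes assemblies look smaller and bound partners can move bands. Keep SDD-AGE for the long, SDS-resistant polymers, and count particles if you later compare seeding.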